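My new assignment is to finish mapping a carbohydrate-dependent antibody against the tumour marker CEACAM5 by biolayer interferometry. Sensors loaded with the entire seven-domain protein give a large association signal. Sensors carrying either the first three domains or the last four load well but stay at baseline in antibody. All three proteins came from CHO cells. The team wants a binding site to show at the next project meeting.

I cannot exclude anything from those flat traces. A lone domain sometimes binds well when the longer piece containing it does not, even if both come from CHO cells. I will load all seven domains on separate sensors, with whole CEACAM5 as the reference.

If one responds, I will eliminate all its N-glycan sites one at a time, complex-type sites included, and remeasure. Because fragments can offer sugars the antibody does not ordinarily need, my assignment stays provisional until candidate knockouts, alone or together, also weaken binding to whole CEACAM5.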